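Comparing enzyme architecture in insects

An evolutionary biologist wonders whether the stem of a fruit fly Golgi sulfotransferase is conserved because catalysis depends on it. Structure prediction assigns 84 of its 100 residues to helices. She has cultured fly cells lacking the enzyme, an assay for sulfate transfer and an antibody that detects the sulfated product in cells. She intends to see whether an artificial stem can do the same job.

The activity of a stem mutant arises from several things at once: the side chains that were lost, the position of the catalytic domain, and the protein's success in folding and reaching the Golgi. Installing 100 flexible residues appears to change only the first. Yet each can extend about 3.5 Å, compared with 1.5 Å in a helix. Too much tether can impair an enzyme, just as too little can, and either defect is easily blamed on the missing sequence.

The remedy is to vary length from the outset. She should obtain glycine-serine stems of about 5, 52 and 100 residues, expecting most from the middle one. Its size comes from taking 50–60% of the native count, or from multiplying the helical residues by 1.5/3.5 and adding the remainder, here 36 + 16. Neither rule is established for insect enzymes, and the calculation ignores coiling, which is why several sizes are needed.

Next, she expresses each variant and the normal enzyme in the deficient cells. She scores cellular product and calculates lysate activity per amount of enzyme, including cleavage products large enough to carry the complete catalytic domain. Costaining for the Golgi and endoplasmic reticulum then reveals whether weak variants are stranded early in the pathway, a problem that a different size might solve.

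The verdict rests on whichever variant performs best. Should the 52-residue stem equal wild type, the native sequence is not needed for activity in this system, even if the 100-residue stem fails. Should all fall short, she samples more sizes around the best and tests both single-helix deletions and a soluble form without the stem, which may work when its anchored counterpart does not.

Finally, conservation could reflect other duties. A cycloheximide chase tests protein lifetime, and co-immunoprecipitation of two differently tagged copies tests assembly. Repeating the rescue at natural expression shows whether overproduction concealed a weakness.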